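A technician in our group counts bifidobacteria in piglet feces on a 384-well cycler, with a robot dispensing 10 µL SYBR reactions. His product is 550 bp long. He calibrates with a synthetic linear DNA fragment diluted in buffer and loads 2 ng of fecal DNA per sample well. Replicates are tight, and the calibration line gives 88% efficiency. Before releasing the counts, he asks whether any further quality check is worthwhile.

Most people would dilute the fecal extracts to look for inhibitors. That is a useful separate test, but it leaves the standards unexamined. With a product this long, nearly DNA-free wells can be the poorer amplifiers, even when the template is linear. Late standards inflate every count while still forming a respectable line.

He should have the robot dispense one master mix containing carrier DNA into all wells, including blanks. For 10 µL, 0.5 µL of 1 ng/µL salmon sperm DNA gives 0.05 ng/µL. The carrier must not amplify with his primers or change the melt peak.

He should then compare individual curves. From data exported without baseline subtraction, LinRegPCR can estimate baselines and fit log10 fluorescence against cycle across four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent, and standards and samples should match, within 70–110%.

Support for this comes from one laboratory, and master mixes differ. He should therefore try 0, 0.025, 0.05 and 0.1 ng/µL and adopt the lowest dose that produces agreement.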